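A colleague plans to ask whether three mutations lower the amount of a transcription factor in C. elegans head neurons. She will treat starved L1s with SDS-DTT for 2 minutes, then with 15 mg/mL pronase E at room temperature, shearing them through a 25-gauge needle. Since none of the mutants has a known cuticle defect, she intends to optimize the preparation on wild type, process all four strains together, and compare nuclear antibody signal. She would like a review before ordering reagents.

The part to change is the assumption that the wild-type digestion time will transfer. Strains appear to need anywhere from about 7 to 30 minutes, although this rests on informal experience and the cause is unknown. A mutant that stayed closed to antibody could look as though it lacked the factor. I recommend these steps.

1. Pilot all four strains. Digest duplicate pellets of matched age and size on two days, with the same reagents and shearing. Have someone who cannot see the strain names record when fragmentation starts.

2. Keep compacted pellets at 40 µL or less. Bigger ones give the impression of digesting faster, so include a larger pellet of one strain and control size tightly if it matters.

3. Starting before 7 minutes, inspect 1–2 µL from each tube under a dissecting microscope every few minutes, continuing to about 30 if needed. Single cells resemble dust at 100x.

4. As soon as fragments and single cells start to increase, stop that tube with 900 µL of egg buffer or L15-FBS per 100 µL of pronase. This gives stainable larvae and costs little, though it has not been shown to beat a fixed time.

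5. Confirm that a control antibody stains internal cells in every strain. Heads and tails occasionally lose cells, so she must check that her neurons are still there.

6. Subtract background, then divide each neuron's signal by that of a neighboring reference nucleus. Whether this removes digestion effects is unsettled, so check that the ratio holds across short and long digestions of one strain.

Failure to permeabilize after half an hour is known from only one strain. If an essential mutant keeps failing, an independently constructed version is the first thing to try, without any assurance that it will help.

If all the pilot times agree, she can use one time with spot checks. If strains or duplicates disagree, she should watch every tube.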